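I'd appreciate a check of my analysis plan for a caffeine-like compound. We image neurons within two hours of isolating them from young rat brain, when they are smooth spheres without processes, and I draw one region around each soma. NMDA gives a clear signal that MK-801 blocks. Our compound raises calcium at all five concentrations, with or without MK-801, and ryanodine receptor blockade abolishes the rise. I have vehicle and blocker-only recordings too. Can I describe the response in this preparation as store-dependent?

Keep your somatic regions and describe the response as store-dependent. That reading becomes incomplete when neurons have grown a network of neurites. In those cultures, stores can dominate the soma while NMDA receptors admit calcium elsewhere, probably in dendrites, and you would need separate neurite measurements and a direct influx assay. Your cells are spheres without processes, so each region already covers the whole neuron. Your NMDA control also shows that you can detect receptor influx there and that the antagonist works.

Subtract background and calculate (F − F₀)/F₀ for each cell, taking F₀ from the period before addition. Examine the early rise and the plateau, at roughly one and five minutes. For each concentration and inhibitor, calculate fractional block as 1 − (compound with inhibitor − inhibitor alone)/(compound − vehicle), then summarize across independent isolations.

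State that the calcium rise in these freshly isolated neurons requires ryanodine-sensitive stores and has no detectable MK-801-sensitive component. Your existing recordings are sufficient for that conclusion.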